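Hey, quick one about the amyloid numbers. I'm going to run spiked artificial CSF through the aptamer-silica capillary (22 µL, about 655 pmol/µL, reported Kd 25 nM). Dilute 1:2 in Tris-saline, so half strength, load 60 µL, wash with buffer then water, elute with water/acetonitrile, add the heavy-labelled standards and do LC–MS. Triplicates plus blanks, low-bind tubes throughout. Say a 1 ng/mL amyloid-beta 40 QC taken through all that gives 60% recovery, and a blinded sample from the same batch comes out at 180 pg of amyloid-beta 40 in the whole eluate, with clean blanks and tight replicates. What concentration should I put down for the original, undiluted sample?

Let's work back from the eluate. We loaded 60 µL at half strength, which contains 30 µL of original sample. The heavy standards go in after elution, so they correct for the LC–MS response but not for extraction losses, and we need the QC recovery for those. Dividing 180 pg by 0.60 gives 300 pg loaded, and 300 pg in 30 µL is 10 ng/mL.

Now, we're applying a recovery measured at 1 ng/mL to a sample ten times stronger. Could the sorbent be saturating, especially if many grafted aptamers are misfolded or inaccessible? Nominal capacity is 22 µL times 655 pmol/µL, or about 14 nmol. At roughly 4,330 g/mol, our 300 pg is about 70 fmol, so we have a 200,000-fold excess of sites. Even with only one aptamer in a thousand working, we'd still have a 200-fold excess. We can also check against the Kd: the loaded solution is about 1.2 nM, well below 25 nM, so we're in the nearly linear part of the binding curve. Saturation doesn't hold up.

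What about the missing 40%? If it were a fixed mass stuck to surfaces, the stronger sample would recover better and we'd overcorrect. But with low-bind tubes and peptide at around nanomolar levels or below, losses from adsorption, washing and incomplete elution are more likely to be roughly proportional. The QC went through the same steps in the same batch, so it is a reasonable correction.

We put down 10 ng/mL amyloid-beta 40, about 2.3 nM, for the original undiluted sample, noting that it is corrected for the twofold dilution and 60% recovery.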